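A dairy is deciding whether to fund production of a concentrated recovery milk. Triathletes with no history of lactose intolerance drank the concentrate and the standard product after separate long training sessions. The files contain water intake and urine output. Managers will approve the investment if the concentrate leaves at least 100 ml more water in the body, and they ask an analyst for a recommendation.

**1. Would a urine saving above 100 ml justify approval?**

It would not be enough. After hard exercise, a large carbohydrate load can escape absorption and carry water out in stool, even in athletes who normally tolerate milk. Intake minus urine credits that water to the body, and tends to overrate the concentrate most.

**2. Suppose the mean saving were 150 ml. How easily could the decision change?**

An extra 50 ml of mean stool water would use up the margin, and 150 ml would erase the whole benefit. If one athlete in five passed an additional 700 g loose stool at 85% water, the average cost would be about 120 ml.

**3. What should the analyst recommend?**

The dairy should ask the athletes about bowel movements, regard current retention figures as ceilings, and repeat the sessions with stools weighed. It should compare, within athletes, water intake minus urine, stool water and evaporative losses, trying stool water fractions of 0.75–0.90. Existing evidence is too limited to supply a correction or to condemn the concentrate.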